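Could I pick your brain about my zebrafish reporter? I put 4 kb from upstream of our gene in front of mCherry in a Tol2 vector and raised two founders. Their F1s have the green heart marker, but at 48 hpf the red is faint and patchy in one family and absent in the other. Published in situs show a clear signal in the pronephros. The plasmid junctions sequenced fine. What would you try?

My best bet is that the 4 kb lacks the pronephric enhancer, but two founders are too few to rule out bad insertion sites. The green hearts show that the construct integrated, though the heart marker can work at sites where a weaker promoter fails.

I'd first inject the existing plasmid again, using about 25 pg each of DNA and transposase mRNA at the one-cell stage, and examine 50 to 100 embryos with good green hearts at 24 and 48 hpf. That samples many insertion sites within a week. Include a known pronephric driver such as cdh17 if you can, to see how often you hit the tissue. Meanwhile, run in situs for mCherry and your gene on the F1s, including the published stage, in case you're simply looking at the wrong time.

If the injected embryos show no red pronephric cells, you're probably missing sequence. Look for conserved or open chromatin regions in the introns, especially the first, and further out on both sides. The DANIO-CODE tracks are useful for this. Test candidates in front of your promoter or a minimal one in injected embryos before raising any more fish.

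If you do see pronephric cells repeatedly, blame position effects or silencing, which would fit the patchiness. Screen for five or more additional founders, starting with any injected siblings you still have, and keep at least two lines whose patterns agree.

If the F1s have mCherry RNA in the pronephros but little fluorescence, the trouble is translation or detection. Sequence the whole plasmid, since good junctions won't exclude an internal mutation, and check whether your fragment includes the gene's own start codon, which could put mCherry out of frame. An anti-mCherry stain will reveal weak expression and distinguish it from yolk autofluorescence.

Should the enhancer prove elusive, move to a BAC reporter or a CRISPR knock-in at the locus, neither of which requires you to know where it is.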